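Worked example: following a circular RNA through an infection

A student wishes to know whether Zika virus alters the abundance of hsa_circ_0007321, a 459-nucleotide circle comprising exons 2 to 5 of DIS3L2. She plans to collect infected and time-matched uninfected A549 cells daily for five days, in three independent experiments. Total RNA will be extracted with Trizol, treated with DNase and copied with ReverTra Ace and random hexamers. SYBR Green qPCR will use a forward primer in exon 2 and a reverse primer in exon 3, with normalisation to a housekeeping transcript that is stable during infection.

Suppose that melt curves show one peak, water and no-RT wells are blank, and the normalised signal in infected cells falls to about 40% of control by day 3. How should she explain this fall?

Let's draw two molecules and follow them through the tubes. One is linear DIS3L2 mRNA, and the other is the circle, with exon 5 joined back to exon 2. Both survive Trizol and DNase, and both are copied from random hexamers. In each cDNA, the exon 2 forward primer faces the exon 3 reverse primer across an ordinary splice junction. We get an identical amplicon from both, so we see one melt peak.

Could genomic DNA, rearranged or otherwise, supply the signal? It would have to survive DNase in quantity and would then amplify in the no-RT wells. Those are blank, so we can dismiss it.

Linear RNA is a much larger concern. We could ignore it only if the circle supplied nearly all the template, whereas host mRNAs usually outnumber their circles. For illustration, if we start with 90 linear molecules and 10 circles, a drop to 30 linear molecules gives us 40% of the signal with the circle untouched. That is plausible in an infected cell, where reduced transcription or faster mRNA decay could drain the message while the more stable circle lingers.

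She should therefore report that DIS3L2 RNA containing exons 2 and 3 falls by about 60%, most likely reflecting mainly linear mRNA. The circle's behaviour remains unknown. To find out, we can retest the same cDNA with divergent primers, forward in exon 5 and reverse in exon 2, sequence the junction product, and measure linear RNA using downstream exons. RNase R resistance in an RNA aliquot would support circularity.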